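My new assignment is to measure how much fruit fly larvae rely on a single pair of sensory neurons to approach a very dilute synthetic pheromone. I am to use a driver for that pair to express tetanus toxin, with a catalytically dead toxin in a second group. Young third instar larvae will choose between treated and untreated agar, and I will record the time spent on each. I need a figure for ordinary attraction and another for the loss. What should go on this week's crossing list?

Above all, I need a third genotype that expresses neither toxin: the active toxin transgene with the driver's empty landing site, in a matched background. With R58F10-GAL4 and dilute pheromone, dead-toxin larvae land between non-expressing and silenced larvae. My setup is close enough that I should expect the dead-toxin score to run low, and check.

I'll assay all three together at my working dose and get confidence intervals for the differences between the baseline (B), dead-toxin (I) and active-toxin (T) means. B − T gives the whole deficit, and I − T estimates synaptic block as long as backgrounds and expression are comparable.

If B − I sits tightly around zero, the dead toxin can represent normal behavior. If there is a gap, I'll test the driver alone and the dead-toxin transgene alone. Where one is low, I'll try backcrossing or replacing it. Where only the combination is low, I'll suspect expression of the protein. On every branch, my figure for ordinary attraction will be B.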